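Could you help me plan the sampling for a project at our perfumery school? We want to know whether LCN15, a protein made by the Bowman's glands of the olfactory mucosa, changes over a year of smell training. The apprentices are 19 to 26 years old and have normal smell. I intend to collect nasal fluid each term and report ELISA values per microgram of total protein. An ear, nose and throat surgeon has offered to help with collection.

In young adults with normal smell, head-down saline lavage yields about ten times more LCN15 per unit protein than an olfactory cleft sponge, however precisely your surgeon places it. Have each apprentice kneel face down with their forehead on the floor. Put 1 mL of 37 °C saline into one nostril, wait 1 minute, and collect the fluid as they stand. Freeze it in liquid nitrogen, store it at −80 °C, and dilute to 2.5 µg/mL total protein for ELISA. Use this same lavage every term.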